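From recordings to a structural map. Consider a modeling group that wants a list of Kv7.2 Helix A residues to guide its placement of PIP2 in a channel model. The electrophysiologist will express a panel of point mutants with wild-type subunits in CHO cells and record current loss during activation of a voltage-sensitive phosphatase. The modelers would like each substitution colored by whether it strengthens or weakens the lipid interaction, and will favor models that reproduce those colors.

Most people would start by coloring slow decay as stronger binding and fast decay as weaker. Any error then passes into model selection. In CHO cells at room temperature, A337T and A337G would both be colored as stronger, although channels containing them need more PIP2 than wild type. How far this extends along the helix is unknown.

Build the map in two layers instead. The essential layer is requirement. Measure current density at +40 mV for each mutant and wild type, with and without the synthetic enzyme PIP5K, and verify that wild type increases. A low current that catches up indicates greater need. One that stays low calls for checks of trafficking and conduction.

The second layer is timing. Record decay during 10 seconds at +100 mV and recovery during 30 seconds at −20 mV, retaining both values.

Neither layer measures affinity or proves direct lipid contact. If the modelers need apparent affinities, apply PIP2 analogues to excised patches. Until then, label slow mutants whose low currents catch up as "greater requirement, slowed response," and exclude them from any scoring based on binding strength.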